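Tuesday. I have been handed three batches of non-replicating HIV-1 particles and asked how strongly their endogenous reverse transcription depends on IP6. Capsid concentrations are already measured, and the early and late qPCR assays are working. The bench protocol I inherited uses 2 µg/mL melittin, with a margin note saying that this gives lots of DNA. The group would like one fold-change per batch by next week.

That margin note only tells me that nucleotides get inside. I also need the cores to rely on the IP6 I add, which can take more melittin. Below about 2.5 µg/mL at 50 nM capsid protein, late DNA can form unsupplemented, possibly because residual envelope holds the core together. Working out how far the packaged IP6 gets diluted would miss that. I could end up reporting a ratio near one for capsids that badly need IP6.

So I will choose the dose first. Every tube gets 50 nM capsid protein, 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 6 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium. I will run melittin at 1, 2.5, 5, 10 and 20 µg/mL, with and without 40 µM IP6 at every dose. That pairing is the part I cannot skip. I also need no-melittin and no-dNTP tubes.

After 16 hours at 37°C, I will measure early and late DNA and divide supplemented late copies by unsupplemented late copies. Wherever the denominator matches the no-dNTP background, I can only write "at least". I want a dose on the high plateau of that ratio that still gives a strong yield with IP6. My guess is 10 µg/mL.

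What if a batch keeps making late DNA without IP6? I will first check that the signal needs dNTPs, since it could be plasmid carryover. Then I will raise melittin. If only the unsupplemented signal drops, I will blame inadequate membrane disruption before considering unusually stable capsids.

The threshold is thinly supported, and stray lipid or a different melittin lot could move it, so each batch gets its own series. If anyone wants these reactions for cGAS sensing, I will check interference on naked DNA, as melittin above roughly 25 µg/mL can inhibit that step.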